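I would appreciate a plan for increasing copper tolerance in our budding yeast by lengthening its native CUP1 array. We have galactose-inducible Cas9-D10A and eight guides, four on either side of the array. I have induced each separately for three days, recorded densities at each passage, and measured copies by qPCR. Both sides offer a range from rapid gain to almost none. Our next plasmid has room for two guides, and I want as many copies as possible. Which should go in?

Most people would combine each side's winner, but two strong nicks can be less than additive or fail entirely. Take your strongest guide and add an opposite-flank partner with a third to half of its solo rate at this locus. Try a nearly inactive partner too, since it may boost expansion considerably.

Induce pairs, singles and a no-guide control in triplicate for three days. Calculate (final copies − initial copies) / generations and keep the fastest pair. That starting ratio rests on few examples, so trust your measurements. If expansion stalls, weaken one side.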